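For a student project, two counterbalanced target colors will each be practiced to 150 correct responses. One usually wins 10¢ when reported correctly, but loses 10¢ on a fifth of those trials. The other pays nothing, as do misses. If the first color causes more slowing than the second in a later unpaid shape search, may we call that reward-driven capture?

Former targets can distract through practice alone, but your two colors will have been selected equally often.

With gains and deductions in one schedule, it's worth confirming that the label matches the incentive, since people can learn from how much better success is than failure. A so-called loss color that costs less when found than when missed is probably learned as a rewarding one.

That misreading requires the label and the incentive to point opposite ways. Yours agree. A correct response averages +6¢ against zero for a miss, while the neutral color offers no advantage. This is an established way to produce gain capture, occasional deductions included. Run it unchanged, and report reliable extra slowing over the trained neutral color as reward-driven capture.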